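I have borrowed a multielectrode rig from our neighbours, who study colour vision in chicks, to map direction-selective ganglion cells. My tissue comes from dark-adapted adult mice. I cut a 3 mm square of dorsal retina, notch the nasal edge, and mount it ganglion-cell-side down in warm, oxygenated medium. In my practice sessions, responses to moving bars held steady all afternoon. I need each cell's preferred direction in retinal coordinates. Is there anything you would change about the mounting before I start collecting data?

Keep your notched square. The outline becomes a concern in chick retina, and plausibly in other birds, where a corner or small injury can start spreading depression. That wave of depolarisation crosses the tissue and suppresses light responses, which is why people recording from chicks are advised to cut rounded pieces without notches. Your tissue is mouse retina, which normally tolerates straight cuts and notches well. Rounding would add handling and cost you a useful landmark.

Mark the eye's orientation before removing it, and carry that reference through to the nasal notch. Handle the square only at its margin, mount it as you have been doing, and let it settle under perfusion. Record where the notch lies relative to the electrode grid, and note which face is up so that you do not mirror the axes. Present the bar directions in shuffled order, and repeat a reference flash at intervals as a routine check of tissue health. Then use the notch to convert each preferred direction from screen coordinates into retinal coordinates.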